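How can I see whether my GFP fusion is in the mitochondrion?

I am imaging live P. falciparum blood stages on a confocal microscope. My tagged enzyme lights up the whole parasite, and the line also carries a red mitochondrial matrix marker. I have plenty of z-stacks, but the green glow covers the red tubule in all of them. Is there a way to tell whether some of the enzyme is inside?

Drain the cytosol before imaging. KAE609 makes the parasite plasma membrane accumulate cholesterol, allowing saponin to permeabilize it.

Grow synchronized trophozoites to 30–34 h in normal-sodium medium, and check by blot that your saponin releases aldolase only after drug treatment. If aldolase stays, examine staging and the lot before adding more drug.

Give three aliquots vehicle, 100 nM or 1 µM KAE609 for 2 h. Add saponin straight in to 0.05%, wash twice with PBS, and image unfixed on poly-lysine within about 15 minutes, keeping the settings identical.

Judge from the 1 µM slide. A dose chosen from growth EC50, or because it clears aldolase, can leave cytosolic GFP fusion overlapping your marker. An enzyme that only partly escapes at 100 nM can escape fully at 1 µM, where mitochondrial and apicoplast fluorescence can still survive.

Look for the haze to vanish while green stays with the red tubule. This dosing comes from just one enzyme's isoforms, so ideally confirm that a leaderless version of your fusion washes out completely.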